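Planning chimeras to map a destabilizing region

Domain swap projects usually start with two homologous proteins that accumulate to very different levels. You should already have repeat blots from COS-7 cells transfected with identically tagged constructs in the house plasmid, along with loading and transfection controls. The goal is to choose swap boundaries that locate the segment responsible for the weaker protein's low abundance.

The usual first move is to design junctions, but there may be no destabilizing segment to find.

1. Transfer both parents, with tags and Kozak sequences intact, to a vector with another 5′ untranslated region. One backbone can limit homologs very unequally despite normal controls.
2. Blot all four constructs together within the linear range, and compare loading-corrected weak/strong ratios between vectors. This effect's frequency is unknown, so check each pair.
3. Proceed to mRNA, turnover and chimeras if the gap persists. If it closes, swaps could merely map sensitivity to the house plasmid.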